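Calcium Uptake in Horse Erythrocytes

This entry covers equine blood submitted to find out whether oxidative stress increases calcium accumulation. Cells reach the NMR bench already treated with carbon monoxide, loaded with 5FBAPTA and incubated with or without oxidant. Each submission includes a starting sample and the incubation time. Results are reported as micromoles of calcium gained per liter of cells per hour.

1. Wash in calcium-free saline, then freeze and thaw. Washing removes outside calcium, and lysis improves detection.
2. Acquire at 37 °C. In human cells, 20 °C hides roughly a third of chelated calcium, apparently on protein.
3. Include any broad peak near 7.3 ppm (P) with the bound (B) and free (F) areas: f = (B + P)/(F + B + P). Leaving it out understates uptake.
4. Multiply the hourly change in f by chelator per liter of cells to obtain the rate.
5. Rerun one lysate at 20 °C to see what disappears, since the human estimate is tentative and horses may differ.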